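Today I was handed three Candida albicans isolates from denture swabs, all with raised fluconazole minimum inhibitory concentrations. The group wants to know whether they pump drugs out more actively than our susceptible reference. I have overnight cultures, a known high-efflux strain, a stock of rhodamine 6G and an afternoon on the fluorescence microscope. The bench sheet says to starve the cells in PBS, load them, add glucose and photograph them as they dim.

I should follow the bench sheet and load the starved cells in PBS. Buffer loading causes trouble when the probe is a coumarin-tagged azole, which can leave even susceptible cells dark, probably because visible accumulation needs growth. My dye is rhodamine 6G. It enters starved cells and stays while their pumps lack energy, which is just the starting point I need. Loading it in rich medium could leave me with no signal to follow.

1. I will grow the three isolates and both controls to log phase, wash them in glucose-free PBS and match their densities.
2. I will starve them in PBS for about two hours to run down their energy reserves.
3. I will add 10 µM rhodamine 6G for two hours, protected from light, then wash in glucose-free PBS.
4. I will image a starting sample of each strain. All should be labeled, including the high-efflux control. I will choose an exposure that avoids saturation and keep it throughout.
5. I will split each suspension, bring one half to 2% glucose and give the other an equal volume of PBS. Then I will image fresh aliquots at intervals over about an hour, so that bleaching does not pass for export.
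6. For each image, I will subtract mean background from mean cell intensity and divide by that strain's corrected starting value. I will repeat the assay with independent cultures and average across experiments.

The extra loss with glucose, beyond the loss in buffer alone, is my measure of energy-dependent efflux. The high-efflux control should fade faster than the susceptible reference. Provided it does, I can report that an isolate which also consistently fades faster has greater pump activity. That would not exclude other contributions to its resistance, so I will list the inhibitory concentrations alongside the curves.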